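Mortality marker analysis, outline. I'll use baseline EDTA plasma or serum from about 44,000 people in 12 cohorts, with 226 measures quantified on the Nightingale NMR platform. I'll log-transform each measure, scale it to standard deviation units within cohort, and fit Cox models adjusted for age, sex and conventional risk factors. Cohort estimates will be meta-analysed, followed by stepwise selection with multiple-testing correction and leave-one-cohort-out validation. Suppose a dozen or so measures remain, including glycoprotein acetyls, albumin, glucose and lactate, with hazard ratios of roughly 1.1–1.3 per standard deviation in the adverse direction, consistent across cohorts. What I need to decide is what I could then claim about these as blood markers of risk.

The comparison behind each hazard ratio is between people in the same cohort who die and those still at risk. Serum and EDTA plasma differ, as do storage histories, but a multiplicative bias shared by a cohort disappears with log transformation and within-cohort scaling. Sample type needs separate adjustment only where it varies within a cohort.

Handling errors that vary between samples do not cancel in this way. Delayed separation lowers glucose and raises lactate, and recent meals shift several measures. To create the associations, however, these differences would have to track later mortality after adjustment, in the same direction across many independently collected cohorts. Since blood was taken before the outcomes, they are much more likely to add noise and weaken the estimates.

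The single NMR platform deserves thought because any error it has is shared by all cohorts and would survive leave-one-cohort-out validation. Yet random error generally attenuates associations, and a constant calibration bias cannot distinguish those who will die. Glucose, lactate and albumin are abundant and measured well enough for this purpose. Glycoprotein acetyls are a composite signal, but a recognised index of inflammation. Platform artefact is therefore an unlikely explanation.

Stepwise selection among correlated measures does make the exact list somewhat interchangeable and the estimates slightly optimistic. With this sample size and consistency, that should affect which lipoprotein measure represents a cluster more than whether the signal exists. Selection should be repeated within each validation fold.

The results would support the claim that these measures are reproducible blood markers of all-cause mortality risk in populations like those studied, associated independently of the included conventional factors, with roughly 10–30% higher hazard per adverse standard deviation. They would not establish causation, since underlying illness may produce them. A claim of improved prediction needs held-out comparison against the conventional model, and clinical thresholds need calibration in absolute concentrations.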